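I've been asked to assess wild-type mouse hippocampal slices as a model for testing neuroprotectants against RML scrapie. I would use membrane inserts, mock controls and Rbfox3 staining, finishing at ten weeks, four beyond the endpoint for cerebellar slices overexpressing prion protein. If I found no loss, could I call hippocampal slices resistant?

This means scoring unfamiliar material once, on a timetable built for a speedy model. A lag would pass for immunity. Sulfonamide-resistant E. coli get overlooked that way, since their colonies take about a week and plates are usually judged at two days.

I suspect that my slices could be similarly late, and I'd reject them unfairly. Wild-type CD1 cerebellar slices roughly match the animal, with prions plateauing near day 77 and neuron loss detectable from about day 140. They survive 168 days, so protection is compared on days 140–168.

Those dates needn't hold for hippocampus. I'll start from when matching mice lose hippocampal neurons, then pilot harvests every four weeks, aiming for thirty if the mocks stay healthy. I'll schedule drug comparisons only after infected slices separate from mocks.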